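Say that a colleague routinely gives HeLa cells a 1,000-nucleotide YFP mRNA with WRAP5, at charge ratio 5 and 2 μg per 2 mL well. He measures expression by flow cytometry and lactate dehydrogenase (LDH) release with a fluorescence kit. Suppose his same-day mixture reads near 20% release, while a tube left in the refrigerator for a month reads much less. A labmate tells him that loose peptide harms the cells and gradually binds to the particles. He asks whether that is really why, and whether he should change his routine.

That explanation is only a possibility, and the cause is unknown. Free peptide might become bound, but whole particles might instead stick or settle, which would amount to giving a lower dose. The gap might also reflect variation between runs.

His readings do fit the expected pattern. Fresh particles at this dose release about 20% or more of the LDH from HeLa cells, while those stored mixed at 4 °C for 30 or 90 days release very little and still express. Changing the detection instrument doesn't change that. However, comparing two tubes at 2 μg omits the simplest alternative, fresh 1 μg, which is nontoxic.

He should put aged 2 μg, fresh 2 μg and fresh 1 μg from the same stocks on one plate, and measure YFP in one cytometry session. Untreated and 0.1% Triton-lysed wells give percent toxicity as 100 × (treated − untreated) ÷ (lysed − untreated). If fresh 2 μg falls below 20%, aging is unnecessary. Otherwise, he should adopt aged particles only if two batches are nontoxic and brighter than fresh 1 μg. Until then, he should use fresh 1 μg.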